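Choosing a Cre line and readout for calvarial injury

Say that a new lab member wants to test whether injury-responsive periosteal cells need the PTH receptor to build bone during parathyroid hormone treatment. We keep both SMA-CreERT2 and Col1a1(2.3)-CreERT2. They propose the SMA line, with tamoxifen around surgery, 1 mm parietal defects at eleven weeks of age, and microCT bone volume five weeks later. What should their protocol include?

The SMA line labels few dural cells, yet the dural surface carries about 60% of new bone. The line suits this question, but pooled microCT can miss its knockout effect.

1. Prespecify outer-surface and leading-edge new bone area as primary, since the driver recombines there.
2. Give knockouts and Cre-negative controls 1 mg tamoxifen intraperitoneally on days −2, 2, 4, 6 and 14 relative to surgery, so that exposure matches.
3. Keep both skull surfaces intact at harvest, because both carry new bone.
4. Decalcify, cut central 10 μm sagittal sections and stain with hematoxylin and eosin. The cement line, staining and collagen alignment let you exclude old bone.
5. Trace outer, edge and dural bone separately. Extend beyond the hole, or surface growth goes uncounted.
6. Compare genotypes per site, with vehicle groups and a genotype-by-treatment test to isolate the hormone response.

Col1a1(2.3)-CreERT2 reaches all three sites, and microCT detects its receptor knockout under PTH, but it asks about osteoblasts generally. For this project, order the SMA mice and book histology.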